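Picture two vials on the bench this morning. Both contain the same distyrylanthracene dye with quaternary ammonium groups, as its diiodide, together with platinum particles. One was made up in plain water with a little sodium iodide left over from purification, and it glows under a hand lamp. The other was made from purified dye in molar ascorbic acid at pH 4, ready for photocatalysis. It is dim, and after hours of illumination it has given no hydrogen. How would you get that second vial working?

Observations like these arise because a flexible dye loses its excitation through molecular motion when dissolved. Packing restrains that motion, allowing emission and photochemistry. Your second vial has far greater ionic strength, but which anion is present matters more. Charge-diffuse iodide binds into the aggregate, whereas a flood of ascorbate probably replaces it and carries the dye into solution.

So put iodide back, and do not let worries about platinum poisoning stop you. Make a fresh mixture with 0.1 mM dye and add sodium iodide stepwise in the ascorbate itself. Follow fluorescence quantum yield to its plateau, perhaps near 25 mM, and verify particles with a microscope. Prepare your reaction at that dose in one quick addition, purge it and illuminate it. Alongside, run a vial that receives only water. Afterwards, filter the suspension and test whether solid or liquid is active.

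Resist growing nicer crystals by heating and cooling, because you may keep only a tenth of the rate. Those numbers have a narrow basis, so compare heated and unheated portions yourselves.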